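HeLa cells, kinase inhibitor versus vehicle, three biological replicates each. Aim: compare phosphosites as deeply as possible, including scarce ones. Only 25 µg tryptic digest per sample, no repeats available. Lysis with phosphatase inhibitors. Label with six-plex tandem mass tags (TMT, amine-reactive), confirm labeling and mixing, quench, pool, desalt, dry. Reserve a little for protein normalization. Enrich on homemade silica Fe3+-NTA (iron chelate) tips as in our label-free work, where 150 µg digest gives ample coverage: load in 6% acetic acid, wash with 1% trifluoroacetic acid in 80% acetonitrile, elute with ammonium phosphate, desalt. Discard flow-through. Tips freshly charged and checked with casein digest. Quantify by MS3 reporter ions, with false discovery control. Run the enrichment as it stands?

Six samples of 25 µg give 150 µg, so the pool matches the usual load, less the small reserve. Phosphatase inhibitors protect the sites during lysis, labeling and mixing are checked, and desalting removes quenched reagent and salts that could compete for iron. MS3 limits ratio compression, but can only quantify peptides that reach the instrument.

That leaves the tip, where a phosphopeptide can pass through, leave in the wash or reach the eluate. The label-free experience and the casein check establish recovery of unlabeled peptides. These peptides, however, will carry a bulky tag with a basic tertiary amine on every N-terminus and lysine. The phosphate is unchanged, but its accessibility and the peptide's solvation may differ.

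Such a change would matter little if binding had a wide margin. Nothing stated measures that margin for tagged peptides, even at the initial binding step. There they meet about 1 M acetic acid, a condition that favours selectivity over capture of weak binders. Any that pass through are discarded, and because the channels are pooled, the surviving ratios would give no warning.

Reasoning gets only as far as that risk. The direction and the remedy are experimental findings, so far with limited support: TMT labeling tends to send phosphopeptides into the Fe3+-NTA flow-through at 6% acetic acid, while loading at 0.5% retains more of them. The strong wash remains usable after binding. The mechanism is uncertain, and 0.5% is a working value that has not been shown to be the optimum.

The enrichment should therefore be changed to use 0.5% acetic acid, around pH 3, for both equilibration and loading, with the remaining steps as planned. Before the irreplaceable pool is used, equal portions of a dispensable TMT-labeled HeLa digest should be loaded at each acid strength. Larger precursor areas and more phosphosites from the milder load would confirm the benefit locally. The flow-through from the real run should also be kept, so that escaped peptides can be reloaded in dilute acid.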